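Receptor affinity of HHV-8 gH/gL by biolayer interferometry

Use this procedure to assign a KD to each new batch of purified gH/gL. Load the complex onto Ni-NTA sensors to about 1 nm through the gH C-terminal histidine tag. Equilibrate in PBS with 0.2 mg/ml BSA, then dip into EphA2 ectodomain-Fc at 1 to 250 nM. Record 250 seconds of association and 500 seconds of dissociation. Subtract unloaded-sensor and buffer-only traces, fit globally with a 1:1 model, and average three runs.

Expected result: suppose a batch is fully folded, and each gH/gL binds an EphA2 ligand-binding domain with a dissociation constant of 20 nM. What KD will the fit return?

The obvious expectation is 20 nM, which the concentration series brackets well. Tethering could alter that if it obscured the binding site, but the gH C-terminal tag lies at the opposite end from the N-terminal region where gH/gL binds EphA2, so the site should remain accessible.

What does matter is that EphA2-Fc is a dimer. On a sensor loaded to about 1 nm, its two ligand-binding domains can bridge neighbouring gH/gL molecules. When one lets go, the other holds it in place to rebind, greatly slowing dissociation. A 1:1 fit interprets this avidity as tighter binding, and neither reference subtraction nor averaging removes it.

To recover the intrinsic affinity, use monomeric EphA2 ligand-binding domain without a histidine tag as the analyte, or immobilise EphA2-Fc and titrate monomeric gH/gL.

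As written, the procedure will return an apparent KD well below 20 nM, roughly low nanomolar or even subnanomolar. That value will depend on loading density and should not be recorded as the batch's true KD.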